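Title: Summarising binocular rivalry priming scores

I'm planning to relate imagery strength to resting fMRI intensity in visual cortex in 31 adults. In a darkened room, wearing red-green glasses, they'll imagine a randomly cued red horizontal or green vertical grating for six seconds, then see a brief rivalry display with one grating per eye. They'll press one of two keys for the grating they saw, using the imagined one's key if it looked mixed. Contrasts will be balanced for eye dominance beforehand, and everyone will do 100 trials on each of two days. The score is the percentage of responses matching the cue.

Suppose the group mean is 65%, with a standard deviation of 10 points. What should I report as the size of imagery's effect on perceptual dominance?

We would naturally subtract 50% from 65% and call the effect 15 points. So let's ask whether someone whose imagery does nothing would really score 50%. Random cueing makes eye dominance and colour preference cancel, because they favour the cued grating as often as the other. Mixed percepts don't cancel, because the instruction sends every one to the cued key.

If we call the mixed fraction m, the score with no imagery effect is m plus half the remainder, or 50% plus half of m. With 10% mixed trials, chance is 55%. With 30%, it is 65%, and our entire effect disappears. Brief displays can look patchy or superimposed, and mixed rates of roughly 10 to 20% would be unsurprising. Those would account for 5 to 10 of our 15 points, leaving priming on clear trials at about 61% or 56%. With only two keys, we cannot recover the actual rate, and the second day simply repeats the bias.

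The spread is affected too. Someone who sees 20% mixtures scores ten points above someone who sees none, with no imagery effect in either. That equals our whole standard deviation, so an fMRI correlation could partly reflect a tendency to see mixtures.

Might people also favour the cue to please us? They might, but that is most tempting on ambiguous trials, which we have already told them to count as matches. Misreporting clear percepts is probably a smaller contribution, and occasional mock rivalry displays would let us check for bias.

We therefore shouldn't report 15 points as imagery's effect. The 65% means only "cued or mixed", and probably overstates priming substantially. Before collecting data, we should add a third key for mixed percepts, calculate cue matches among clear trials only, and report that percentage minus 50, with its confidence interval and the mixed rate alongside.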